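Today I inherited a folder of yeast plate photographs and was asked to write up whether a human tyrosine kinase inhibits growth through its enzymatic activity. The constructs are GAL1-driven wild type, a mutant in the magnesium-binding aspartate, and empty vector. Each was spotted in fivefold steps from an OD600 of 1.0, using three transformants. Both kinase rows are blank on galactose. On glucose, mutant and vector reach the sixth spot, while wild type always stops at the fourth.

My first instinct is to blame pipetting, but that would hardly single out all three wild-type transformants. GAL1 probably leaks enough kinase to matter, making glucose my low-expression comparison. Two steps give 5², or roughly 25-fold inhibition, which supports catalytic dependence.

I can't rank two blank rows on galactose. Plenty of feeble enzyme could stop growth, as could the protein burden itself. I'll base the write-up on glucose, request a blot of briefly induced mutant, and check whether a second active-site change restores galactose growth at similar abundance.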